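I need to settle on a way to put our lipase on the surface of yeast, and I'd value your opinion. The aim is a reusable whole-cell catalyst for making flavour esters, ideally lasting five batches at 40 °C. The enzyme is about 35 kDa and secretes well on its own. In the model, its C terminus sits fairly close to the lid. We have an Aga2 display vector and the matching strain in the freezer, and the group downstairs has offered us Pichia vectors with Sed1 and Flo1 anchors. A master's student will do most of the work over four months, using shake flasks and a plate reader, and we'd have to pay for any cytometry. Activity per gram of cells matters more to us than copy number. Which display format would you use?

I'd use Pichia with the Flo1 anchor, provided it's the flocculation-domain version (often called FS). That attaches through the lipase's N terminus, leaving the C terminus and lid free, and Pichia gives plenty of biomass. Check the map, because Flo1 GPI versions tether the C terminus, as Sed1 does.

1. Build the Flo1 fusion, plus Sed1 with a flexible linker of 15 to 20 residues as a comparison.
2. Screen about ten clones each against empty vector. For AOX1 vectors, induce in BMMY at 25 to 28 °C for three to five days, adding 0.5 to 1% methanol daily.
3. Assay washed cells and medium with p-nitrophenyl butyrate, spinning out cells before reading at 405 nm. Normalise to dry weight. You won't need cytometry.
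4. By month three, freeze-dry the best clones and run five real batches at 40 °C, since hydrolysis predicts synthesis poorly. Start with 10 to 20 g/L cells and 0.2 M substrates in heptane, following acid consumption by titration.

Flo1 attachment is noncovalent, so choose the covalently anchored Sed1 if leaching limits reuse. First try rinsing and drying between batches, as accumulated acid and water also cut conversion. I'd keep Aga2 for any later directed evolution, where library sorting makes it worthwhile.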